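# DPPH loss in water-rich HPLC gradients

When you measure antioxidant activity by injecting a DPPH reaction mixture onto a reversed-phase column, the gradient itself can consume the radical. On C18 with unbuffered water/acetonitrile gradients, the radical peak shrinks and its reduced form, DPPH-H, grows as the start becomes more aqueous. At a 5% acetonitrile start, even 1 mM DPPH can lose its entire peak, although not always. A small peak alone therefore does not show scavenging.

## Why it happens

Radical is lost because of the water-rich eluent. Water may promote radical recombination, or trace reductants in the system may consume the radical. The radical/DPPH-H area ratio rises with injected concentration and levels off near 2 mM in this system, probably because a limited loss is swamped by excess DPPH.

## What to do

Leave acetic acid out of the eluent, as it degrades the radical even at 2.5 mM DPPH.

1. Inject fresh DPPH alone at your working concentration, under your gradient and under isocratic 60% acetonitrile, at the same flow and injection volume. Read the radical at 517 nm and DPPH-H at 330 nm.
2. Less radical with more DPPH-H under the gradient indicates conversion during the run. Less radical without more DPPH-H suggests other reaction products, poor solubility or adsorption.
3. If you find conversion, inject DPPH alone at 0.5–2.5 mM under your gradient. Find where the ratio levels off, checking that detector saturation is not responsible.
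4. Try a final concentration on that plateau first, such as 2.5 mM if it begins at 2 mM, and repeat the comparison. A less aqueous start is another option if your separation allows it.

Calculate inhibition against a DPPH-only control under the same gradient. At 2.5 mM in this system, expect inhibition by pure antioxidants to read only about 1–2 percentage points lower with a 5% acetonitrile start than with 30%. That consistency does not establish absolute accuracy.

## Where it applies

These figures hold for 20 µL methanolic injections on Zorbax Eclipse XDB-C18, with gradients running from 5–30% to 60% acetonitrile. Check first with other columns, eluents, injection volumes or real extracts.

The 2 mM threshold concerns injected DPPH, not plate, cuvette or post-column assays, although water and pH can affect their signals too.

## The decision

If gradient and isocratic runs give similar radical areas and ratios, keep your concentration. If the gradient converts radical to DPPH-H, find your own plateau and try working on it.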